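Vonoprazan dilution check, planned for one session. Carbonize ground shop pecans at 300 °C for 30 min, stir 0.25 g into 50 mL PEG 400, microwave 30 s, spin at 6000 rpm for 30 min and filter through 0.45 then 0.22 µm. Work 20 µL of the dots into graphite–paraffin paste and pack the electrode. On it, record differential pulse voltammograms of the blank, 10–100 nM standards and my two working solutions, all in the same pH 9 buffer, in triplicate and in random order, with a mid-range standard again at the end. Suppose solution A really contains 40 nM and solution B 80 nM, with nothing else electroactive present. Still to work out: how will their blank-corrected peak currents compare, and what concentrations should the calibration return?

Let's start with the dots. Pecans vary, and so will carbonization, so another batch could give a different current per nanomolar. To distort our comparison, however, that sensitivity would have to differ between the standards and the working solutions. We have one batch in one electrode in one session, so the batch effect cancels.

Next we can ask whether anything runs out or fills up. With a diffusion coefficient of roughly 5 × 10⁻⁶ cm²/s, a scan lasting tens of seconds draws drug from about 0.2 mm of solution. Over an electrode of roughly 0.1 cm², that is 2 µL out of a cell holding millilitres, so bulk depletion is negligible. At 80 nM, those 2 µL contain about 0.16 pmol, against roughly 10 pmol for a monolayer even on a smooth surface. We would need to fill a sizeable fraction of the sites to bend the response, and we are delivering perhaps a percent or two per scan. The standards also bracket both solutions, so they would reveal any curvature.

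Could oxidation products build up over the session? Some might, but those small amounts suggest gradual drift at most. Random order keeps that from consistently favouring either solution, and the closing standard will show whether sensitivity has moved appreciably.

We should therefore expect B's blank-corrected peak current to be about twice A's, given a linear calibration with a near-zero intercept after blank correction. The absolute currents will depend on this particular electrode, but the calibration should return about 40 nM for A and 80 nM for B.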